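Whenever a cleanup step removes one kind of target more readily than another, it changes the answer as well as the yield.

In food testing, primers aimed at the bacterial gene gyrB also amplify its cousin parE. Some species are represented mostly by the cousin. An analyst who filters out those reads shrinks their share of the community and inflates everyone else's.

In eye research, scissors do the filtering. Preparing a retina to lie flat removes some of its thinly populated margin. The mounted tissue then has fewer cells than the intact retina, yet seems more crowded. In neither case can better measurement restore what was cut.

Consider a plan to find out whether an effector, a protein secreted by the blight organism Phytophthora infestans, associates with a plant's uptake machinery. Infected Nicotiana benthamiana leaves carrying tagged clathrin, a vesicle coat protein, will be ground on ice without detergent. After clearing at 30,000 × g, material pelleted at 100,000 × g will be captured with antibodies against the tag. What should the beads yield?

The clearing spin is another selective cut, with large compartments in place of rejected reads or retinal margin. The beads will sample only the smaller survivors. Expect clathrin with little effector, inviting the mistaken verdict that the two never meet.

That forecast rests on a particular, so far qualitative, finding. In these leaves, effectors co-purify predominantly from the 30,000 × g pellet, even when both crude pellets contain effector and clathrin. Plants shed the coat slowly, which probably lets the beads catch larger, loaded compartments.

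The plan should therefore make the slower pellet its principal sample. Resuspend it without detergent, capture the faster pellet alongside for comparison, and measure the effector released from each set of beads per equal weight of leaf.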